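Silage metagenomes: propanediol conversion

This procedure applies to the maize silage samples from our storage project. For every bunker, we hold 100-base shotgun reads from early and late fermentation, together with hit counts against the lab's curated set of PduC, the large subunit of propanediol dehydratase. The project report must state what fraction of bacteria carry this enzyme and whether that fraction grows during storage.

Each read spans only about 33 amino acids, and all our counts rest on one subunit. Such fragments can match good references while coming from other proteins, multiplying the apparent abundance or inverting its trend.

1. Count pduC, pduD and pduE separately, after confirming that reference carriers have all three. Required partners provide a check on each other.

2. Divide each count by gene length and mean copies per carrier, then by the average hits per unit length of several universal single-copy genes. This makes the values comparable fractions of cells.

3. Check for ratios near one in every sample. Gaps beyond counting error and single-copy scatter signal a problem.

4. Compare best-hit taxa and recalculate with lineages common to all subunits, because real carriers contribute all three.

5. Search surplus reads against a general protein database, since either false hits or sparse partner references could explain the gap.

6. Report a storage trend only when all three share it, as two may share an error. If estimates still differ, list them all, tentatively preferring the lower, taxonomically sensible ones.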